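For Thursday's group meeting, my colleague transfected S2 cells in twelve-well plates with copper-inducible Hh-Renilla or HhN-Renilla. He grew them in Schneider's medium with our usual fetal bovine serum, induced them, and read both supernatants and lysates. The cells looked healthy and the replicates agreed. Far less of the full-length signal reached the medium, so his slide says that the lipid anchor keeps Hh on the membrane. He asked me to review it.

Repeat the assay with added cholesterol before drawing that conclusion. After transfection, give both constructs 4 µL of a 250× water-dispersible concentrate per mL for five days, renewing it at each feed. Keep it in the fresh medium for a 36-hour induction with 100 µM copper sulfate.

Healthy S2 cells can still lack enough cholesterol to cleave overexpressed Hh, since they make none and serum may fall short. The leftover precursor sits in the endoplasmic reticulum, and the slide counts its light as anchored protein.

Try 0, 0.5×, 1× and 2×, with a carrier control and cytoplasmic firefly luciferase to follow health. On a lysate blot for the signalling domain, divide the processed band near 56 kDa by the sum of that band and the precursor near 80 kDa. Use the lowest tolerated dose at which this fraction levels off, and report both beside the secretion ratio. Greater cleavage and release of Hh, with no gain for HhN, would indicate a shortage. Any remaining gap still cannot measure anchor strength, because the constructs traffic differently.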